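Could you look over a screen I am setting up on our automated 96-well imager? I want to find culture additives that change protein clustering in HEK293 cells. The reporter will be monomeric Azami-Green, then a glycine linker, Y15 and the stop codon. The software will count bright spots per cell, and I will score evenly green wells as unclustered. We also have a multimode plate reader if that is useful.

Change the reporter and the scoring before you screen. Fluorescent proteins ending in Y15 assemble weakly in mammalian cells, so order start, full-length Y15, short glycine linker, Azami-Green, HA, stop. That position effect is established for superfolder GFP, so check assembly with your cargo.

Spot counts cannot provide that check. Tagged monomeric Azami-Green looks diffuse even when clustered, and your software would call those wells negative.

Use polarization optics on the plate reader. Include untagged protein and a version with a proline substituted into the tag's center. Subtract untransfected-well background from the parallel and perpendicular channels separately, then calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects detector bias. Neighboring fluorophores exchange energy and lower r, so an evenly green well with r below the controls contains unresolved clusters. Confirm by co-precipitating two differently labeled fusions.

For countable granules, you can co-express Y15-tagged tetrameric Azami-Green as a scaffold. Since your question concerns clustering of any size, screen the N-terminal reporter by anisotropy and read the images alongside it.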